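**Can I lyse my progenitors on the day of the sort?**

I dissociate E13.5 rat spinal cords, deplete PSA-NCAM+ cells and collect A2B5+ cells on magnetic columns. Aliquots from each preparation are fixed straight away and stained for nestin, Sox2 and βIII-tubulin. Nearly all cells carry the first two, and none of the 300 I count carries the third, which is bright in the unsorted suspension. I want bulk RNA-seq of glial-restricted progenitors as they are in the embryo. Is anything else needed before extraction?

**Best answer**

Go ahead and lyse them fresh.

An extra purification is needed when neurons have the same surface phenotype as the progenitors. That happens in E15 rat dorsal telencephalon, where roughly four fifths of A2B5+/PSA-NCAM− cells are postmitotic neurons. Tighter sorting on those markers cannot help there. You would grow the cells for about a week in defined medium with bFGF on fibronectin/laminin, passaging twice, so that the neurons die or fail to reattach.

Your cells come from spinal cord, and your fresh aliquots contain no detectable βIII-tubulin+ cells. The unsorted suspension shows that the antibody works. With no positives among n cells, the 95% upper limit on contamination is approximately 3/n, so yours is below about 1%.

The usual workflow applies:

1. Deplete PSA-NCAM+ cells and select A2B5+ cells exactly as you do now. Keep the suspension cold after dissociation and work promptly.
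2. Count the cells and set aside your staining aliquot, so that every library has its own purity record.
3. Pellet the remainder, rinse in cold PBS and add RNA lysis buffer. Extract immediately or store the lysate at −80°C.
4. Remove genomic DNA, check RNA integrity and prepare the libraries together.
5. Use independent litters as biological replicates, with a similar interval between dissection and lysis for each.

Nestin and Sox2 also mark neural stem cells. If you have not yet established glial restriction, differentiate some spare cells and confirm that they produce oligodendrocytes and astrocytes, but no neurons under conditions where unsorted cells do.

A week of expansion would work against your aim. You have no detectable neurons to remove, and time in bFGF could shift expression away from the embryonic state. Report the samples as freshly isolated, and reassess contamination if you change region, age or species.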